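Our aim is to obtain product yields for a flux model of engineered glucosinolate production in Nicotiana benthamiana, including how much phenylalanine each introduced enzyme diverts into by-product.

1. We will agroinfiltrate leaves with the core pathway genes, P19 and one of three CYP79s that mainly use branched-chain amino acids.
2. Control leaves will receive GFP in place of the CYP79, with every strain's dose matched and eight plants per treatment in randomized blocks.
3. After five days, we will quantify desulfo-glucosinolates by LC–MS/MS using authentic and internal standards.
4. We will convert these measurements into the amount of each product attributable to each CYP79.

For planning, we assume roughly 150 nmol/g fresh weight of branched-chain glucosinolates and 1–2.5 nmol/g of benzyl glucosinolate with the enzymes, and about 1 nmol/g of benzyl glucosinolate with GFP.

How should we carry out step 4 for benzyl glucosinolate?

The obvious calculation is to subtract the GFP mean, leaving 0 to 1.5 nmol/g for each CYP79. But the background is between 40 percent and all of the measured amount, so I need to be sure it stays the same when the enzyme is added.

Authentic and internal standards should take care of peak identity and recovery, while matched doses and randomized blocks cover infiltration and plant differences. I therefore take the GFP signal to be real benzyl glucosinolate, probably made when the introduced core pathway captures phenylacetaldoxime from the host. The mass spectrometer sees the same molecule whichever enzyme supplied that oxime.

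In GFP leaves, this trickle has the core pathway to itself. With a CYP79, it shares the enzymes, glutathione and sulfate donor with about 150 times as much branched-chain material. Competition could reduce the host contribution, so a total of 1 nmol/g might conceal substantial production by the CYP79 even though subtraction gives zero. The error could also run the other way. Abundant branched-chain intermediates might occupy host enzymes that normally dispose of phenylacetaldoxime, raising benzyl glucosinolate without the CYP79 touching phenylalanine. I can't tell how large either effect is, but nothing in the outline excludes them.

More plants would only sharpen the same ambiguous difference. An inactive CYP79 would not recreate the competing traffic, and labelled phenylalanine would feed both routes. Any oxime lost to side reactions also escapes this measurement, so glucosinolate yield need not equal phenylalanine consumed.

What the data can support is a useful limit. Even if the CYP79 supplied every molecule, benzyl glucosinolate would amount to only about 0.7 to 1.7 percent of the branched-chain yield. I am confident in that ceiling on the planning figures, but would not trust a ranking of the enzymes from the small differences beneath it.

For step 4, I would report the measured totals and the within-block differences from GFP, with confidence intervals, calling the latter net changes in benzyl glucosinolate. In the model, I would let each enzyme's own contribution to that product range from zero to the total measured with it, and run both extremes. Any conclusion that changes across that range should be treated as unresolved by this experiment.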